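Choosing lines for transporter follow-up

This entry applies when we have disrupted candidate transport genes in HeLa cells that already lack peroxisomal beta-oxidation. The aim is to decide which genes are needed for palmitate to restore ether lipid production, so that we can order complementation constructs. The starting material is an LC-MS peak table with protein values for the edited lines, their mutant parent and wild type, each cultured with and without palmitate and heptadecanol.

Most people first total the labeled ether lipids and look for lines where palmitate has little effect. That makes a lost rescue harder to recognize. In the mutant parent, ether PE recovers almost entirely while ether PC does not respond, so the total understates the very response being screened. Palmitate also cuts wild-type ether PC labeling, which makes poorly rescued lines look closer to normal.

1. Confirm that labeling used 40 µM heptadecanol for 24 hours with matched vehicles, because every condition needs its own background.
2. Assign PE(O-39:7) as the deciding signal and record PC(O-37:4) apart from it. This choice matters most, since on PC even the parent would appear unrescuable.
3. Check that both signals are strong and build up during labeling. If needed, substitute from O-37:4, O-37:5, O-39:6 and O-39:7. Odd-chain diacyl lipids do not qualify, because they arise independently of peroxisomes.
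4. Correct for recovery and cell material using (marker area / class standard area) × standard amount / mg protein. The standards are PE(14:0/14:0) and PC(14:0/14:0). Units are arbitrary because response factors vary.
5. Deduct the corresponding no-heptadecanol value, so that only new incorporation counts.
6. Determine each line's own PE increase with palmitate, and compare the level reached with untreated and supplemented wild type. Advance genes whose loss reproducibly weakens the increase seen in the parent, provided other labeled ether PE species behave alike.
7. Review the controls. Cells without any peroxisomal ABCD transporters should show no rescue, and AGPS or PEX1 knockouts should show almost no synthesis. FAR1 knockouts cannot serve here, because the label bypasses FAR1.
8. Retest hits with 20 µM batyl alcohol in place of heptadecanol, reading PE(O-40:7) and PC(O-40:6). Poor incorporation points to a downstream problem in the endoplasmic reticulum.

Support for the PE and PC difference is limited to HeLa under one set of conditions. Recheck both classes whenever the cell type or fatty acid changes.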